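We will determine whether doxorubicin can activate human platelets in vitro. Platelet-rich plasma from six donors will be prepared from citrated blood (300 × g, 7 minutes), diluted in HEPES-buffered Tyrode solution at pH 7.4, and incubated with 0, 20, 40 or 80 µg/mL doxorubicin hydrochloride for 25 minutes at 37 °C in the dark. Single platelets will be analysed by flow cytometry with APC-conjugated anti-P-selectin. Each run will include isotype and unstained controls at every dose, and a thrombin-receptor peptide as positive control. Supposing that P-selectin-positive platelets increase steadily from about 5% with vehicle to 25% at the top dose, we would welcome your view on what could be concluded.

I'll begin with the amounts. Doxorubicin hydrochloride is about 580 g/mol, so these doses are roughly 35, 70 and 140 µM. The drug is fluorescent and enters cells, which makes me wonder whether it could mimic staining. However, it absorbs mainly near 480 nm and hardly at all at the 633 to 640 nm used to excite APC. Moving a fifth of the platelets across the gate would take substantial stray signal, and the unstained and isotype controls at each dose would show it.

Could the addition itself disturb the suspension? At most 0.14 mM of a weakly acidic salt is set against typically 5 to 10 mM HEPES, so the pH should barely move. A usual 2 mg/mL stock would contribute only 4% of the volume, which the vehicle can match. The vehicle value of 5% also argues against much handling stress.

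I also wonder whether the drug could damage membranes and let antibody reach P-selectin inside granules. That would require about a fifth of the platelets to become permeable to a very large protein within 25 minutes. Secretion takes only seconds to minutes, whereas such gross leakage seems unlikely this quickly at these concentrations, and it would probably alter scatter or isotype staining. Subtler stress could well trigger secretion, but that would be a mechanism for the response.

With the controls behaving as expected, I would conclude that doxorubicin causes concentration-dependent platelet activation in vitro, measured as alpha-granule release, with about 20 percentage points more positive platelets at 80 µg/mL. The result would not establish the pathway, aggregation or integrin activation, and counting only single platelets could slightly understate the response. Since clinical plasma peaks are roughly a few µg/mL and fall quickly, I would not extend the finding to patients without testing lower concentrations.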